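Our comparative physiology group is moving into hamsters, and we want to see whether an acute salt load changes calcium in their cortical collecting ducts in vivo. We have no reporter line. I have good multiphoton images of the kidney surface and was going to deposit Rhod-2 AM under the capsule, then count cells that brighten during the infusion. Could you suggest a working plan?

Deliver the dye by micropuncture into superficial distal tubules or adjacent interstitium, starting around 100–200 µM and waiting 30 minutes. In mice, the capsule route loads proximal tubules but largely misses collecting ducts, even with dye export inhibited. Hamsters need their own pilot, so confirm that duct cytoplasm is brighter than in uninjected areas.

Counting brightening cells also misleads, because loading is patchy and flowing ducts can produce roughly threefold peaks unprompted. Compare mean signal and peak frequency across equal baseline and infusion windows against controls, tracking luminal diameter and finishing with ATP.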